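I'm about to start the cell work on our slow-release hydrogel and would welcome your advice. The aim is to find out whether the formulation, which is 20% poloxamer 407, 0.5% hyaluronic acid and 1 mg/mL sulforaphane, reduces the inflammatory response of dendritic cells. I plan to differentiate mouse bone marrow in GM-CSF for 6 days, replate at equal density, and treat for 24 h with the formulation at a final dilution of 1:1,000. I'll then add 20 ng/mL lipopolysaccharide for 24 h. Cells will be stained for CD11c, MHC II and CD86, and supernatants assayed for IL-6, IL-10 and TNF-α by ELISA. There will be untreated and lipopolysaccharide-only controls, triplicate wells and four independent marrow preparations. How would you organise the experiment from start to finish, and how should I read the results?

I picture what a dendritic cell meets after dilution: about 5.6 µM sulforaphane, 0.02% poloxamer and 5 µg/mL hyaluronic acid. No gel survives, so this tests the formulation's activity but says nothing about slow release. That sulforaphane dose is usually active and tolerated, while the polymers are probably too dilute to do much.

Would the effect fade before lipopolysaccharide arrives? Sulforaphane enters and conjugates with glutathione within minutes to hours, but the Nrf2-induced proteins last a day or more, so I expect it to persist.

Replating also nudges these cells towards maturity. With gentle handling they should still respond strongly, and the untreated wells will show that.

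I would replate on day 6 with GM-CSF maintained, pipette the formulation cold while it is liquid, and dilute it freshly. I'd add lipopolysaccharide on day 7 without washing, then collect supernatants and stain on day 8, including a viability dye. Blank gel and free sulforaphane arms would show which ingredient is responsible.

I'd compare with lipopolysaccharide alone within each marrow preparation. Lower IL-6, TNF-α and CD86 with preserved live CD11c-positive cell numbers would show that the formulation dampens the response, which is what I expect. MHC II may change less, and IL-10 could move either way.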